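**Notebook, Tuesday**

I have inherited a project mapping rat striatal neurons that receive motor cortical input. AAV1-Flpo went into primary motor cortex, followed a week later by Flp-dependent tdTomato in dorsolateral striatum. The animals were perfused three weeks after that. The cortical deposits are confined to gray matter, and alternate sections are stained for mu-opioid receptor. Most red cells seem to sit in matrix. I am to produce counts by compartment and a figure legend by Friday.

My first question is whether Flpo could have reached these cells backward. AAV1 travels retrogradely as well as transsynaptically, which matters whenever the reporter region sends axons to the injection site. With an injection in the external globus pallidus, I would have to compare the cells' distribution with anterogradely labeled terminals and a retrograde tracer, although even there labeling appears to be mainly anterograde.

This injection is in motor cortex, however, and striatum does not project to cortex. The deposits also stop well short of striatum. These neurons have no axons at the injection site to collect virus, so a FluoroGold cohort and a contamination estimate would answer nothing. The ordinary anterograde reading holds, and I can get on with counting.

1. I will record each cortical injection's position and outline the striatal territory reached by the reporter, since blank tissue outside it says nothing about input.
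2. I will draw striosomes from the mu-opioid receptor stain with the red channel hidden.
3. For each striosome within that territory, I will place a region of equal area in the neighboring matrix.
4. I will count red somata using the same criteria throughout, taking care to exclude bright pieces of dendrite.
5. I will calculate matrix/(matrix + striosome) for each rat and plot one point per animal.

A matrix bias would be unsurprising, because motor cortical axons favor that compartment. Here it simply describes where the labeled targets lie.

Labs have had mixed results with AV1-based transsynaptic labeling, so I will check that labeling is consistent across these rats as I count, and I will not treat unlabeled cells as unconnected. The legend will read "putative recipients of motor cortical input, labeled by anterograde transsynaptic spread." Proving input to any particular cell would take optogenetic recording, but Friday's figure makes no such claim.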